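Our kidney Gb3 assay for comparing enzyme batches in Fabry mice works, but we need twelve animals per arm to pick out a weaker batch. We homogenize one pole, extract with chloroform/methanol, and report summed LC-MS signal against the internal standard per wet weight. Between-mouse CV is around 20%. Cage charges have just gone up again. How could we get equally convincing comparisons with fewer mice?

I'd start with what goes into your sum. Mouse kidney, at least in males, holds mono- and di-hydroxylated Gb3 that barely responds to enzyme, so including it compresses batch differences. Compare batches on non-hydroxylated Gb3 and report the other classes separately, since they are still storage. The saving in mice is uncertain, so reintegrate old runs and check that the batch difference grows relative to the scatter before cutting numbers.

Next, homogenize the whole kidney instead of one pole. Gb3 differs between cortex and medulla, so variation in the cut shows up as variation between mice. Group size scales with CV squared: going from 20% to 15% takes you from twelve to about seven or eight per arm.

Find out how much of that 20% is technical. Using spare kidneys from about six similarly treated mice, homogenize both poles and the middle separately, extract each in duplicate, and inject some extracts twice. That separates sampling, extraction and instrument error from biology. If technical CV is only 10%, even eliminating it leaves about 17%.

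Then work on whichever source dominates:

- For preparation noise, add internal standard to the homogenate before solvent and average duplicate extractions. Try normalizing to protein or to sphingomyelin in the same extract, which can cancel weighing and tissue water errors. Check that the denominator is unaffected by treatment, and fix your choice before the next study.
- For instrument noise, sum a fixed set of well-measured isoforms within each class and run each comparison as one randomized batch with pooled QCs.
- For biological noise, use one sex and a narrow age range, spread littermates across arms, and include litter in an analysis of log Gb3. Dose by weight, record poor injections, and keep the interval to collection constant.

Dose can also enlarge the difference you're looking for. Kidney response flattens as dose rises, which hides a weak batch, so compare on the steep part of the curve for non-hydroxylated Gb3. A small dose-ranging pilot may show that heart or liver at a lower dose separates batches much better, though kidney must stay if renal clearance is your claim.

Finally, test several batches against one shared reference arm, keep just three or four vehicle mice, and screen by specific activity and mannose-6-phosphate-dependent uptake in Fabry fibroblasts so that clearly weak batches never reach animals. Those savings hold even if the CV won't budge.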